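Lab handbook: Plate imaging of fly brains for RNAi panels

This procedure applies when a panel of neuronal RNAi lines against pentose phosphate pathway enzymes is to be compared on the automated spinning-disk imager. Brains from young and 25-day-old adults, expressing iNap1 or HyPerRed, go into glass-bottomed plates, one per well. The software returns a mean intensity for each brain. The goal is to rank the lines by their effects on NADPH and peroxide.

Confirm that each sensor is visible and responsive in every line, at both ages, before ranking anything. Anecdotal evidence suggests that both can go entirely dark in older knockdown neurons while controls fade less. The software will still return a number, and could rank a badly stressed line as having the least peroxide.

1. Age a few flies of each line, plus controls and sensorless flies, to 25 days before expanding the panel. Young brains cannot stand in for them, because the sensors are still measurable after five days of knockdown.

2. Turn off automatic exposure and use the same settings across wells. This lets the sensorless brains show how much light comes from tissue alone.

3. Flag lines in which both sensors dim. Oxidation should brighten HyPerRed while dimming iNap1 under 405 nm excitation, so a shared decline suggests failure.

4. Add an oxidant and reverse it, since a visible sensor may still be unresponsive. Try first the recipe that works in digitonin-permeabilized larval eye discs. Give iNap1 wells 100 µM cumene hydroperoxide and then 40 µM NADPH. Give HyPerRed wells 600 µM H2O2 and then 10 mM pyruvate.

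5. Allocate siblings for late fixation, so that the endpoint survives any sensor loss. Stain for 4-hydroxynonenal (1:100) and N-cadherin (1:10), and divide the first signal by the second in the mushroom body calyx.

6. Keep age-matched histology for lines with a negative stain. At twenty days, G6Pdh knockdown raises the staining ratio and 6-phosphogluconate dehydrogenase knockdown does not, yet neurons degenerate with either.

7. Set the imaging age. If controls and knockdowns all exceed background and respond, run the panel through day 25. Otherwise, enter the dark or unresponsive wells as unmeasurable and rank the lines at a younger age at which all of them pass.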